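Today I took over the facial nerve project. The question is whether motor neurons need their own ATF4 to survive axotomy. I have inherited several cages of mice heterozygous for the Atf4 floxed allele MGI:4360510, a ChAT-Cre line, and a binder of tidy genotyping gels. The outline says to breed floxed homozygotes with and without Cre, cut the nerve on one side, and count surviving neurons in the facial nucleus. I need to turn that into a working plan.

The outline assumes that a floxed mouse without Cre is effectively normal, and for this allele I cannot assume that. Its cassette is reported to damage the splice donor after exon 1, so homozygotes lack ATF4 from the start. I could get equal neuron counts in both groups and wrongly decide that ATF4 is dispensable. The gels only tell me that the insertion is present. The evidence is narrow, coming from one colony and from sensory ganglia, but a broken donor should matter in motor neurons too. I will treat the line as null until ours shows otherwise.

First, I will ask the supplier what they know about Cre-negative homozygotes and look through later users' methods. Meanwhile, I can sequence across each insertion and align the reads with the normal gene, including noncoding exon boundaries. Even if the selection cassette was removed, the junction might still be damaged.

Next, I will mate heterozygotes without Cre. I will test whether homozygotes make up a quarter of weanlings, and record eye size, weight and survival.

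Those litters supply the test that matters most. I will injure the nerve in homozygotes and wild types, then blot the facial nuclei for ATF4, since uninjured tissue could be blank in either genotype. After subtracting background and normalizing loading, I will divide the injured homozygote value by the injured wild-type value and judge it against wild-type scatter. Phosphorylated c-Jun will confirm the injury response. I will also measure the target Chac1 and check splicing by RT-PCR. Empty wild-type lanes would send me back to the assay.

A ratio around one in healthy mice lets the outline proceed, once I see Cre remove the protein. Partial expression adds wild types to every cohort. Around zero, I need a different, validated allele or motor neuron knockdown, and these mice become a whole-body knockout line. The ChAT-Cre cross can wait for that answer.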